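The fly stock repo-GAL4 is meant to switch on chosen genes in glia, the support cells of nerves. Yet it can stall the dismantling of nerve-muscle junctions all by itself, for unknown reasons, exaggerating the effect of blocking glia. A stock can bring more to an experiment than its advertised property.

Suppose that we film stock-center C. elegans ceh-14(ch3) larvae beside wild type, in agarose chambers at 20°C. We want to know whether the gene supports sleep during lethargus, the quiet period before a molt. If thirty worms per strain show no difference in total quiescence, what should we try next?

Again, a whole stock represents one change, so its other properties enter the result.

| Part | Flies | Worms |
|---|---|---|
| Intended change | Blocked glia | Lost ceh-14 |
| Passenger | Unknown | Possibly fln-2(ot611) |
| Error | Inflated effect | Possibly hidden effect |

The suspected direction comes from another mutant. Stock-center ceh-17(np1) carries fln-2(ot611), and this or another variant conceals a quiescence deficit that emerges after outcrossing. A ceh-14(ch3) stock shares the allele, although masking there is unproven.

Before filming more worms, genotype fln-2 in mutants, controls and crossing males. Backcross to verified wild type, keeping ch3 and losing ot611, then record wild type, stock and outcrossed mutant together. Also test whether sleep bouts lengthen after longer motion bouts, a relationship that is impaired in ceh-17 mutants in either background.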